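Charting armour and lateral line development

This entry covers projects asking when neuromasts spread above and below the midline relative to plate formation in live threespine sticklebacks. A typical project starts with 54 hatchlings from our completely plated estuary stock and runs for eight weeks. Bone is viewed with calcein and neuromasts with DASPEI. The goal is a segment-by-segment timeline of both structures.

Each plate's original neuromast normally drops out of view, so a staining failure can look exactly like development. This matters because DASPEI is reported to lose reliability when reapplied to the same fish. Weekly double staining could therefore create false losses and delay apparent gains. Allow one DASPEI exposure per animal.

1. Assign six fish to a tracking group and 48 to a sampling pool. The split provides plate histories while ensuring that every neuromast count comes from a first staining.
2. Keep tracking fish in separate containers from one week after hatching, so that identities are certain. Once a week, bathe them in 0.2% calcein for 10 minutes, wash twice and photograph under light anaesthesia. Calcein can be repeated for roughly two months. Keep these fish out of DASPEI.
3. Draw six unused fish from the pool weekly, covering hatchlings of 6–7 mm through to complete plating. Adjust dates from the tracking group to avoid skipping stages.
4. Give sampled fish the same calcein bath, wait one or two days, and apply 0.025% DASPEI for 15 minutes. Rinse and image. FITC and Texas Red filters can serve for this pair, so try our optics before substituting dyes.
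5. Move imaged fish to a retirement tank. Returning them to the pool risks a second exposure.
6. Score each segment, accepting any calcified sliver as a plate. Class neuromasts as absent, midline only or off the midline. Locate that line from plate ridges or adjacent neuromasts, because it lies above the horizontal myoseptum near the pectoral fin.
7. Record length but rank fish by plate number, as size at onset varies. Cross-tabulate plates and neuromast pattern. Expect off-midline neuromasts in most plated posterior segments and hardly any bare ones. This ordering is reconstructed across fish and does not prove causation.

The one-exposure rule rests on an unmeasured observation that other labs do not consistently share. Test it in our stock before relaxing it, by comparing restained fish with previously unstained siblings of the same stage across all eight weeks.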